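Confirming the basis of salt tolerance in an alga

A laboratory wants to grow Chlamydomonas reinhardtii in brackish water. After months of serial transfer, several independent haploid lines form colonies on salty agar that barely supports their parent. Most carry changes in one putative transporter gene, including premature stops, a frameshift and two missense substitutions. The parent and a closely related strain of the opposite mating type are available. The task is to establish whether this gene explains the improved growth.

The decisive test is to recreate the evolved alleles in the parent. Stops and frameshifts make a knockout look like a fair substitute, but they do not prove that all function is gone. If tolerance depends on a reduced or altered activity, a knockout can be more sensitive than the parent and appear to rule out the correct gene.

1. Pick several observed alleles, including a missense substitution and an apparent null.
2. Introduce each exact change at the native locus, preserving all other coding and regulatory sequence. Give the wild-type control any marker insertion used. These strains take priority over a deletion.
3. Spot tenfold dilutions of the parent, each reconstruction and its evolved line side by side, on the selecting medium and on ordinary medium. Add a deletion if one is available. Keep the original salt composition, since strains can agree on another salt or on a stress reporter yet behave oppositely under the selecting condition.
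4. Judge an allele sufficient when its reconstruction grows like its evolved line. Describe it as equivalent to a deletion only when those two also match under selection.
5. Cross the evolved line to the unevolved partner. Two tolerant progeny per tetrad indicate one locus. Sequence separate pools of about twenty tolerant and twenty sensitive progeny. A causal or tightly linked variant should approach 100% and 0% of reads respectively, while unlinked passengers stay near 50%.
6. Score a heterozygous vegetative diploid if you can make one, remembering that a recessive allele may still retain function.

If a reconstruction gives only part of the tolerance, use the cross to locate the other contributing mutations.

Evidence that deletions can reverse a phenotype in this way is narrow, and its frequency is unknown. Many deletions do mimic disruptive alleles. The plates in step 3 show whether this one does.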